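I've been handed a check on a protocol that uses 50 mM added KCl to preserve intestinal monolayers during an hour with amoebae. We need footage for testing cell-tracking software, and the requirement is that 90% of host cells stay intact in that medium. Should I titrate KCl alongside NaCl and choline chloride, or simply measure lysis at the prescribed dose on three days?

High-potassium protection makes me think about comparators, because one that shares the treatment's action can make a real effect seem negligible. With amoebae, 50 mM of either control salt prevents most killing, and it takes full curves to reveal potassium's greater potency.

Those salts would very likely protect our monolayers too. But they can only mislead me if my answer depends on a comparison with them, and our criterion is an absolute count of intact cells. A monolayer that passes is equally usable whether potassium or added salt in general saved it. No shift between curves could change that decision.

I'll take the simpler route: add 50 mM KCl just before the amoebae, count intact cells at one hour, and start filming if all three runs pass.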